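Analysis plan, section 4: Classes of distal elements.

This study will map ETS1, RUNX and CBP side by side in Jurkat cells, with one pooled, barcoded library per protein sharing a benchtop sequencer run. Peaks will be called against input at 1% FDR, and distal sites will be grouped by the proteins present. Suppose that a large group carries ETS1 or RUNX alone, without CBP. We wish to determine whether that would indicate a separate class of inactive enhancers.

Before interpreting this group, we will test by qPCR whether its peaks validate inside and outside accessible chromatin at matched scores. For each factor, we will split distal peaks by direct overlap of their best 250 bp with a primary CD4+ T cell DNase map and compare scores. About ten outside peaks spanning their range and ten matched inside peaks will be assayed in two fresh ChIPs. Passing requires mean input-normalized enrichment of at least twice the mean of two negative regions.

Significance alone cannot establish the class. In shallow Jurkat data, the map excludes about a quarter of ETS1 peaks, 40% of CBP peaks and 70% of RUNX peaks, and retained peaks generally validate. The excluded ETS1 peaks are nearly all distal and largely fail. They are probably mostly false calls, which could mimic solitary binding, although a stricter cutoff might also eliminate them.

We will tighten the cutoff if passing follows score in both sets or both mostly fail. Frequent outside passes regardless of score will lead us to replace the map or only annotate with it. If only inside peaks pass, we will rebuild the classes from overlapping peaks.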